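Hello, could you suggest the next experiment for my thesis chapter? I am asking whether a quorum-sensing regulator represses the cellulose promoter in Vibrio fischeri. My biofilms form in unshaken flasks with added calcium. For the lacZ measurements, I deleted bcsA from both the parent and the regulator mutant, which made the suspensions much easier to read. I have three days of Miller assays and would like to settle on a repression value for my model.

Start by rebuilding both reporter strains with bcsA and all other matrix genes intact. Blocking a polysaccharide's synthesis can make a negligible regulatory effect look roughly twofold, even with the block in both strains. Whether cellulose behaves this way is uncertain, so check directly.

Grow the new and old pairs together, unshaken, in your calcium medium at your biofilm temperature. Homogenise each entire culture and measure activity and OD600 from that suspension. Give your model the intact mutant-to-parent ratio and its confidence interval. Use the ΔbcsA pair only to test whether the two mutations interact.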